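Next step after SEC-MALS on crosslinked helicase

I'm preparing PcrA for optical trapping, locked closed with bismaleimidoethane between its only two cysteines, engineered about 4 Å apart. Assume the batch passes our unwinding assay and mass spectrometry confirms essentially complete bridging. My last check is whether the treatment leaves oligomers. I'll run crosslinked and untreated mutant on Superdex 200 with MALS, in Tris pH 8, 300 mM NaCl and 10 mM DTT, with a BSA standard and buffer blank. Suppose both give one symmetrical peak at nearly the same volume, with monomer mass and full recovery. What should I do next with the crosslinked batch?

It comes down to whether that result could look clean while hiding something that matters in the trap. The 10 mM DTT catches the eye first, because a reducing buffer would take apart oligomers joined through a disulfide-containing linker. Bismaleimidoethane has no disulfide, though, and attaches through thioethers that DTT does not reduce. Maleimide adducts can undergo slow thiol exchange, but a column run at pH 8 is far too brief for that to erase a population of covalent dimers.

Next, could the column have missed them? A PcrA monomer is roughly 80 kDa, so both it and its dimer fall comfortably within the Superdex 200 range, and MALS gives you mass independently of shape. Large aggregates caught on the frit would show up as missing material, which your full recovery argues against. Weak noncovalent associations might come apart on dilution or in 300 mM salt, but trapping uses far less concentrated protein. Two monomers loading onto one DNA is a matter for the trapping conditions, and says nothing about damage from crosslinking.

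You might also wonder whether the closed protein ought to elute later than the untreated one. Swivelling the 2B domain rearranges the protein without necessarily changing its hydrodynamic radius much, and the linker adds only about 220 Da. Nearly identical elution is therefore unsurprising. Your evidence for the lock comes from elsewhere: bridging is essentially complete, there are only two cysteines, and the product is a monomer, so the bridge must lie within one chain. The unwinding assay then shows that this material works.

I would take the batch on to optical trapping, with high confidence that the treatment has left no meaningful oligomer population. You chose a suitable final check, and on the result you describe it has passed. Aliquot and store the protein as you normally do, set up your tethers and start collecting traces.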